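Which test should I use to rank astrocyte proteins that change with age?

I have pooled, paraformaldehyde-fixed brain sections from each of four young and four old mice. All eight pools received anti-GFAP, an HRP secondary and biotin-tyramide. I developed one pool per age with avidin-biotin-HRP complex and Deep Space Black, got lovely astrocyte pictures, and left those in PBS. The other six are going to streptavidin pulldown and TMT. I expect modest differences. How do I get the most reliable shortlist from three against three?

Best answer: Those two photographed pools are your fourth replicates. Omitting them widens your confidence intervals by about 30%. Tissue stained this way remains usable, probably because hot detergent denatures avidin while the biotin stays covalently attached. Sonicate all eight separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, heat at 99 °C for an hour, and dilute to 2% SDS for capture. Evidence is limited, so confirm by PCA that stained pools sit with their age groups. Then rank with a moderated t-test, adding staining as a covariate if both shift consistently.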